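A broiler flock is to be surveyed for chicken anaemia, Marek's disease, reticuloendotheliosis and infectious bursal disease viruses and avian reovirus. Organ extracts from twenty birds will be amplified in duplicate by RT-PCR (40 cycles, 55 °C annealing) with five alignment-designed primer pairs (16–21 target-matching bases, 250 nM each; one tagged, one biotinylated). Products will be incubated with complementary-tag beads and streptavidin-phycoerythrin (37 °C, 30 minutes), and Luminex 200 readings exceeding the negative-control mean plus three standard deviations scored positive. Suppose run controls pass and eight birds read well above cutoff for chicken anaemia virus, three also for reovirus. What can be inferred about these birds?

Let's follow the viral nucleic acid. It starts in an organ, so virus confined to unsampled tissue gets left behind. After extraction, reverse transcription copies the RNA targets, while DNA from chicken anaemia or Marek's virus enters PCR directly. Losses here, including incompletely melted double-stranded RNA, could cost us weak positives but wouldn't create strong ones.

Next, amplification joins a tag to a biotin. Could our primers copy another virus instead? We would need two well-matched sites, facing each other and close together, which is unlikely in unrelated genomes with alignment-designed primers at 55 °C. Primer dimers could also join the labels, but they should raise the negative controls too, and those passed.

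Then the product finds its bead. Unused tagged primer can occupy sites but carries no biotin, while unused biotinylated primer has no tag, so both mainly reduce signal. Could anaemia virus product land on reovirus beads? It would take substantial mispairing to read well above cutoff, and we would expect it across the strongly positive birds. Five of our eight have no reovirus signal, which argues against that.

We can therefore infer that eight of twenty birds carry chicken anaemia virus nucleic acid, and three of them also carry reovirus, consistent with co-infection. The other three viruses were not detected in the sampled organs. Whether these viruses are causing disease, or reflect any live vaccine given, depends on lesions and flock history.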